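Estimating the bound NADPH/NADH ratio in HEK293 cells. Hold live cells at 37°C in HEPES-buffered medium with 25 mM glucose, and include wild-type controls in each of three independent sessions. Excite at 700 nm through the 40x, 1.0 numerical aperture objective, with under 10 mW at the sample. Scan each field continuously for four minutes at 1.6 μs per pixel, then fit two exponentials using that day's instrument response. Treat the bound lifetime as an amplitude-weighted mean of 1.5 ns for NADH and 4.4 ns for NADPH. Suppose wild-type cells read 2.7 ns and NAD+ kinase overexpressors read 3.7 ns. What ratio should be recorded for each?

Your signal starts with reduced cofactor in living cells, so the first question is whether scanning changes that pool. Light at 700 nm can bleach NAD(P)H or provoke oxidation, turning it into nonfluorescent NAD(P)+ and shifting what remains. To alter your comparison, this would have to move lifetimes by several tenths of a nanosecond. Under 10 mW with a 1.6 μs dwell is a reasonably gentle regime, with each spot lit only briefly per frame, and the warm, buffered, glucose-fed cells keep regenerating cofactor. Four minutes is a normal time for collecting enough photons, so damage of that size is unlikely. Comparing the first and last minutes of your data would reveal any drift.

Next, the photons become a fitted decay. Oxidised cofactor is invisible, free cofactor goes mostly into the short component near 0.4 ns, and the daily instrument response accounts for detector timing. The long component therefore describes only the bound, reduced pool, which is what you want.

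Finally, that lifetime becomes a ratio through (τ − 1.5)/(4.4 − τ). Amplitude weighting means no further brightness correction is needed. The denominator does shrink near 4.4 ns, so an error of 0.1 ns gives 0.61 to 0.81 for wild type and 2.6 to 3.8 for overexpressors, still widely separated.

Record a bound NADPH/NADH ratio of 0.71 for wild type (1.2/1.7) and about 3.1 for the overexpressors (2.2/0.7). Under your two-lifetime model, these correspond to 41% and 76% NADPH, a roughly 4.5-fold increase in the ratio.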